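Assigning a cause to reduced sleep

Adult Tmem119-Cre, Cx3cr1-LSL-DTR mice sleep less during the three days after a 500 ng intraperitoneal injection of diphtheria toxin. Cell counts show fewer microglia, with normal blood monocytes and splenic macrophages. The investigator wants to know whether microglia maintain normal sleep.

The customary blood and spleen check overlooks lung interstitial macrophages, which express both drivers and die at about one tenth of this dose. Before interpreting sleep, select organs from body-wide expression data. Pilot 0, 50, 150 and 500 ng, counting microglia and lung interstitial macrophages on days 1, 3 and 7, since the lung can refill within a week. Then record sleep at a dose confirmed to deplete the lung cells while sparing microglia throughout. Sleep loss there argues against a purely microglial cause. Normal sleep still leaves other high-dose effects possible.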